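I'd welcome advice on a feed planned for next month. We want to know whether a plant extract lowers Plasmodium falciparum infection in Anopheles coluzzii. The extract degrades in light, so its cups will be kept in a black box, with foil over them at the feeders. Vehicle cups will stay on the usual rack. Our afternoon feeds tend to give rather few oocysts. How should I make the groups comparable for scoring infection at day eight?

Most people would start both feeds together and keep only engorged females. However, A. coluzzii shut in the dark before, during and after a falciparum meal are more often infected, and bear more oocysts, than those in standard light, even when fed at the same time with no detectable difference in meal size. Your layout is confounded, because the box and foil could favour infection in the extract group and mask real blocking.

Since your extract needs shade and your afternoon infections are weak, use the dark regime for every cup, including the vehicle cups:

1. Hold them in darkness for three hours before feeding.
2. Cover them with foil at the feeders.
3. Keep them in an opaque box for about 18 hours, with both groups in each box if you need several.
4. Return them to 12 hours light and 12 hours dark, mixed across the shelves.

This only partly solves weak infection, and some feeds may still be poor. Judge the extract against its own controls, in feeds where those are infected well enough to show a reduction.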